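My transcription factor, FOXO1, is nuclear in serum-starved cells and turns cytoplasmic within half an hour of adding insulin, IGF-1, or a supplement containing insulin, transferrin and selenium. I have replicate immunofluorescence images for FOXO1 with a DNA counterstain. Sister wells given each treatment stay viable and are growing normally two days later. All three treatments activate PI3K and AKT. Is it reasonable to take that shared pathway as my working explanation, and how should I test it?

Yes, that is reasonable. Reasoning from a shared pathway goes wrong when the treatments are killing the cells. Dying cells can release nuclear proteins nonspecifically, and an inhibitor may then stop the movement just by stopping death. In that setting you would image a related nuclear protein under every treatment before inferring regulation. Your treatments leave cells alive and growing, so death-associated release is not a competing explanation, and you can proceed in the ordinary way.

Start by quantifying the images you have. Outline nuclei using the DNA stain, define the cell boundaries, and subtract background. Calculate the cytoplasmic fraction as C/(C+N), with C and N being the integrated intensities in cytoplasm and nucleus. Average within each independent experiment and compare the change with variation among your starved controls. Fractionating the endogenous protein gives an independent confirmation.

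Next, test the ingredients of the supplement separately, at the concentrations present in the mixture. Insulin is the expected active component, and a few wells will show whether it is sufficient.

Then pretreat with a PI3K inhibitor and, separately, an AKT inhibitor before each stimulus. Include vehicle and inhibitor-only wells, and blot for phosphorylation of an AKT substrate to verify that the drugs worked. If your explanation is right, FOXO1 should remain largely nuclear.

Back this up genetically, either by depleting AKT or by comparing wild-type FOXO1 with the standard mutant lacking its three AKT phosphorylation sites. Phosphorylation promotes 14-3-3 binding and nuclear exclusion, so the mutant should resist the treatments.

Finally, if you want to claim a consequence for transcription, measure FOXO1 target genes, since location alone does not establish function. If the inhibitors and genetics agree, you can report that these stimuli drive FOXO1 out of the nucleus through PI3K and AKT.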